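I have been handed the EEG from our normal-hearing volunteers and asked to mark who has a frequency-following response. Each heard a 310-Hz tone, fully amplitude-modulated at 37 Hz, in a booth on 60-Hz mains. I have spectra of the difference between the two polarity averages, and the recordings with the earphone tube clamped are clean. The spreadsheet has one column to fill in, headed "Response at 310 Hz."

That column is too narrow. The tone also contains sidebands at 310 ± 37 Hz, and a healthy listener can respond detectably at one of those while showing nothing at the carrier. Neither 273 nor 347 Hz is a mains harmonic, so I will test all three frequencies in everyone. I will divide each power by the mean of 20 nearby noise bins and count a response if any ratio exceeds 4.54, the F(2, 40) cutoff at 0.05/3. Only when all three fail will I write "not detected."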